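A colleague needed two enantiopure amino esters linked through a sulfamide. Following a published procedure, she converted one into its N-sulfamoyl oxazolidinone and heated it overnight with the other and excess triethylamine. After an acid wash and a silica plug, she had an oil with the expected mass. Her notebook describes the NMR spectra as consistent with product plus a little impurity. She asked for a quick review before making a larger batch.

The batch should wait until that impurity is identified. Long heating with base can give a diastereomer mixture even when a published procedure is followed faithfully, probably because the α-hydrogens are reversibly removed. The unwanted isomer has the same mass, survives acid washing and will probably pass through a plug with the product.

She should look for closely spaced pairs of α, β and carbonyl carbon signals in both crude and purified material. Some pairs will coincide, so a few extra lines could represent as much as half the sample. Resolved methoxy or NH proton integrals, or HPLC, will give the ratio. Spiking with a reference made from the opposite enantiomer of one partner will show whether the method separates the isomers.

For the next batch, I recommend keeping heat and base in separate steps:

1. Heat the first amino ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours between 60 °C and reflux. Use no base, and trap the acidic gases.
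2. Evaporate, stir with ether for an hour, filter and concentrate. Carry the crude sulfamoyl chloride straight on.
3. Dissolve it at about 0.14 M in dichloromethane with 1.1 equivalents of the second hydrochloride, and cool in ice.
4. Add triethylamine last, starting with 1.3 equivalents. Neutralizing all the acid takes about 2.1, so add more, cold, if conversion stalls.
5. Stir for 30 minutes at room temperature, wash with 1 M hydrochloric acid and brine, and chromatograph.

Electron-rich aromatic or sulfur-containing side chains call for a small trial, since sulfuryl chloride can attack them. Evidence for the scrambling is limited to aspartate and glutamate derivatives, and its cause is untested, so she should measure the new batch's ratio too. Any claim of enantiomeric purity also needs chiral HPLC.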